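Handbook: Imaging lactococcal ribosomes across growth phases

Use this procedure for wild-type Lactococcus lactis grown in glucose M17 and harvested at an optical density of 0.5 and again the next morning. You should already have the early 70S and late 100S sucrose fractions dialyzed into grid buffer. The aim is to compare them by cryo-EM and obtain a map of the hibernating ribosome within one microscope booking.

1. Search both samples for dimers, since even the early 70S fraction can be rich in them. Long-form hibernation promoting factor (HPF) is dimeric, so singly bound ribosomes probably acquire vacant partners after fractionation.
2. Never assume that fraction is a blank, or you will discount real particles. For a negative control, use cells lacking HPF or its C-terminal dimerization domain.
3. Count dimers (D) and monomers (M) by eye in sample images. Report 2D/(2D+M) as the paired ribosome fraction on the grid only, because handling can change it.
4. Validate autopicking on those images, and pick manually if it fails. Dimers center poorly, and monomers can survive classification.
5. Check for a repeated 30S–30S contact in several conformations to rule out crowding.
6. Classify source-labeled dimers together, and pool them if the classes contain a mix. This recovers particles otherwise lost.
7. Softly mask one subunit during refinement, because the partners swivel.

Support comes from a single species and protocol. Check your batch by resedimenting the dialyzed 70S and looking for a 100S peak.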